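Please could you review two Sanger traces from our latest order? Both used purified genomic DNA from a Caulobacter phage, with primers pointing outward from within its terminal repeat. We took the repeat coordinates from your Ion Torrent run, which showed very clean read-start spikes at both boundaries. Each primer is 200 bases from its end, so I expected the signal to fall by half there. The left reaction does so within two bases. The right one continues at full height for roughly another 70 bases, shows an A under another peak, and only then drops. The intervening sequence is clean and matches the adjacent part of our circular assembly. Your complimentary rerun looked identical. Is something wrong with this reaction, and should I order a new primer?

From your description, the reaction is fine and you don't need a replacement primer. The right end most likely lies about 70 bases beyond the Ion Torrent call, making your repeat that much longer. Even a very clean Ion Torrent spike can fall that far short while the other end is accurate, because it only marks where library fragments end.

Your primer binds both repeat copies. One template stops at the physical end while the other continues into unique sequence, so the signal halves. The sequencing polymerase adds an untemplated A as it runs off, so an A under another peak followed by a drop is just what a real terminus looks like. Full signal through the preceding 70 bases indicates that both copies contain them.

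There are three likely explanations for the disagreement, and I'd favor the first:

- The library underrepresented the true end, moving the spike and coverage step inward together. The cause is uncertain, but could be fragmentation bias, size selection or poor amplification of GC-rich sequence. Look for a few inward-facing reads starting at the Sanger position, though there may be none.
- Trimming or mapping removed the terminal bases. Check whether reads at the spike have soft-clipped sequence matching the extension, and remap untrimmed reads if available.
- The coordinates shifted when the assembly was rotated or edited. Locate the primer, spike and trace on the same version of the sequence.

I'd place the right boundary at the last templated base before the extra A, keeping the A itself out of the sequence. Use the alignment rather than the trace's base count, since the first few dozen bases after a primer are usually unreadable. Inspect the left trace the same way to settle its last two bases, remembering that the extra A is hidden if the continuing sequence also has an A there.

Then update both repeat copies in the linear genome, which adds about 70 bases overall and leaves the circular assembly unchanged. Report the ends as determined by run-off Sanger sequencing. If you want independent confirmation, a primer 100 bases further back should show the same A and drop at the same genomic position.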